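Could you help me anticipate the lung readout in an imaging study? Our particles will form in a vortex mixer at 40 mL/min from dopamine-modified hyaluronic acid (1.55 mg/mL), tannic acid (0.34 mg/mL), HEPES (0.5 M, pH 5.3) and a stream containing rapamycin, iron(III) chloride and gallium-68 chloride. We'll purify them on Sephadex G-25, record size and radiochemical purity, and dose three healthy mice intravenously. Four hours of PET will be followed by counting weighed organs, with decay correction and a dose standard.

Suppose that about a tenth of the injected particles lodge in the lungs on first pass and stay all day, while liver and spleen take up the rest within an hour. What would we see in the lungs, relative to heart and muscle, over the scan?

Mouse lungs weigh roughly 0.15 g, so a tenth of the dose corresponds to about 60–70% of injected dose per gram. PET measures activity per volume, and inflated lung is mostly air, so the image value would be nearer 15–25% per mL. Once liver and spleen have cleared the blood, heart and muscle should contain little activity.

The main question is whether gallium stays with the particles, since transferrin competes for it and purity after G-25 does not establish stability in plasma. Here, however, gallium is incorporated during assembly into a network rich in catechol and galloyl groups, which bind it strongly, and much of it should be buried. Even if a fifth of all the label escaped and stayed entirely in about 1.5–2 mL of blood, blood would reach only about 10–13% per gram, while lung would remain above 50%. Excised heart and muscle would be well below blood. Erasing the contrast would take release of a large share of the label within hours, which is unlikely. Modest leakage would appear as a gentle lung decline with lingering blood activity.

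Decay also matters, because the 68-minute half-life leaves about 9% of the activity at four hours. From an illustrative 5 MBq injection, the lungs would still hold roughly 40 kBq, enough for longer late frames and prompt organ counting.

The lungs should therefore appear within the first minutes and hold a nearly flat, decay-corrected plateau, clearly above heart and muscle. Heart activity will start high and fall over the first hour, so lung contrast will rise and then level off, roughly at severalfold or more over heart and tens of times over muscle. Regions should be drawn away from the liver dome to limit spillover. The weighed organs should show stronger contrast than PET, because they are unaffected by air content and by blurring of lung signal into the heart.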